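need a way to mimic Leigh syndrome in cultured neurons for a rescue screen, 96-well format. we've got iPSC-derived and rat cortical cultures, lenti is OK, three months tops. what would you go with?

I'd knock down NDUFS4 with lentiviral shRNA in your iPSC-derived neurons, keeping the rat cultures for validation. It is a well-established Leigh gene, and knockdown fits three months, whereas making and differentiating edited clones probably won't. Use two independent hairpins, a non-targeting control and an shRNA-resistant NDUFS4 rescue. CRISPRi is better if your line already carries it.

Plate about 20,000 to 30,000 neurons per well, avoiding the edges, transduce early, and allow 10 to 14 days for the protein to fall. Confirm by western blot and respirometry.

The main risk is that the neurons look fine in high glucose. Switch to glucose-free, pyruvate-free medium with 10 mM galactose for 24 to 72 hours, choosing a time when about half the knockdown cells die but controls survive. Read ATP for the screen, then confirm hits by imaging survival and neurites. Yeast NDI1 makes a good positive control, and antioxidant-free B-27 avoids masking rescue.

Allow five weeks for virus and validation, three to reach a Z′ near 0.5, and four to screen and retest. If there's no usable window by week eight, use rotenone in the rat neurons, titrated from about 5 to 100 nM. It is quick but less disease-specific, so confirm those hits in the knockdown.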